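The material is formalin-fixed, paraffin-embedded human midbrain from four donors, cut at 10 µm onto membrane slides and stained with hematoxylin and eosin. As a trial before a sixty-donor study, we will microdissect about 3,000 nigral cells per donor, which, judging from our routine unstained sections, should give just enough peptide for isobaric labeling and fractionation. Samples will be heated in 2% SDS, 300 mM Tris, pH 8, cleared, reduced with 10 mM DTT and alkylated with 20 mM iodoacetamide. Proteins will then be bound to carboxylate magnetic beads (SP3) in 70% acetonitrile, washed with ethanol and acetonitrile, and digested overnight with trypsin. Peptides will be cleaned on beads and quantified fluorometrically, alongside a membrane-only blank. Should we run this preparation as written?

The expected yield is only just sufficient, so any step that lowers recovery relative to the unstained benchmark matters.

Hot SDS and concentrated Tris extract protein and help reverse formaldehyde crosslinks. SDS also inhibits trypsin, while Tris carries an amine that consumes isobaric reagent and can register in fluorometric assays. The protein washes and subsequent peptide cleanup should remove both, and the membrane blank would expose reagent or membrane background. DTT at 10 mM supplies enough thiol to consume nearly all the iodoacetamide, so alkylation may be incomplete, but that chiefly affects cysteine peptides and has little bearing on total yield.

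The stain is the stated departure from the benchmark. SP3 is being relied on to remove it, and the question is whether that removal comes early enough. Eosin extracted with the protein remains in the lysate throughout the DTT and iodoacetamide incubations. Subsequent washes can carry away free dye, but could not be trusted to reverse a change already made to the protein.

The protocol reveals only this opportunity for interference. Its consequence is an empirical matter that could not have been predicted: H&E material handled in this sequence can lose well over half its peptide, while material washed before reduction and alkylation yields about as much as unstained tissue. A reaction involving eosin and iodoacetamide that impedes digestion is one proposed explanation, still unconfirmed. With a barely sufficient input, there is no reason to accept that risk when the remedy needs no additional cells.

The trial should therefore begin with protein cleanup. Capture the cleared extract on beads in 70% acetonitrile, wash with ethanol and acetonitrile, and resuspend in 50 mM ammonium bicarbonate. Reduction with 10 mM DTT, alkylation with 20 mM iodoacetamide and digestion then follow on the beads. Processing matched unstained areas alongside will show whether any shortfall remains before the sixty-donor study.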